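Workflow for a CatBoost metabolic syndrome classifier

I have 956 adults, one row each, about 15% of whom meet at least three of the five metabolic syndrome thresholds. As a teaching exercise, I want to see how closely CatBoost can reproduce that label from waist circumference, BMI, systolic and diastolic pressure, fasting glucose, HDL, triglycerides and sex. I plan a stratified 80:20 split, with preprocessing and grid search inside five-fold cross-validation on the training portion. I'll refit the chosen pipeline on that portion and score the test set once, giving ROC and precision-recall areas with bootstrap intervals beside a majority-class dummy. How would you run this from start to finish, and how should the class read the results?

Run it as planned, and expect very high scores. Fix a seed and split into about 765 training and 191 test rows, stratified by label. Tune depth, learning rate and iterations by stratified five-fold average precision, refit, and predict test probabilities once. Bootstrap those test rows about 2,000 times for intervals. The dummy will give a ROC area of 0.5 and average precision near 0.15, while CatBoost's ROC area will probably exceed roughly 0.95.

Could such a flexible model score that well through chance fitting or leakage? Each person appears once, and preprocessing and tuning never see the test rows, so test labels have no route into training. Memorised noise would leave test performance near the dummy's.

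The scores should be high because the label is calculated from the supplied measurements, and trees learn thresholds well. The class should read them as showing how closely CatBoost recovers the diagnostic rule, with errors mostly near the cutoffs. With about 29 positive test cases, expect the precision-recall interval to be the wider one.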